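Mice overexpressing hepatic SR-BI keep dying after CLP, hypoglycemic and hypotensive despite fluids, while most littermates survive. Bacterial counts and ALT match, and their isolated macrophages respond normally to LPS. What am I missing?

My best bet is adrenal insufficiency. Hepatic SR-BI overexpression strips out the HDL that mouse adrenals rely on for cholesterol, so corticosterone can be adequate at rest yet rise too little in sepsis. That fits hypoglycemia and fluid-resistant hypotension with matching bacterial counts and ALT.

- Measure corticosterone at baseline, about four hours after CLP and, if survival allows, at 24 hours in both genotypes, sampling at matched times of day and within two minutes of handling. A smaller rise than in littermates, with high ACTH, points to the adrenal.
- For a quicker answer without surgery, give cosyntropin (about 250 µg/kg intraperitoneally) and measure corticosterone an hour later.
- Stain frozen adrenal sections with Oil Red O, looking for a depleted cortex even before CLP. Paraffin processing removes the lipid.
- Test causality with 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously right after surgery, then half doses daily for four days. To see whether corticosterone alone suffices, pilot around 5 to 10 mg/kg subcutaneously, adjusting dose and frequency to match septic littermate levels. Give both genotypes steroid and vehicle arms, and judge rescue against each genotype's own vehicle arm, since steroids can also close the gap by harming mice with normal adrenals.

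If the adrenal response is normal, the next candidate is reduced LPS neutralization by HDL, which isolated macrophages in standard serum would miss. Stimulate wild-type macrophages with LPS preincubated in plasma from each genotype, and see whether adding HDL removes any difference.

Meanwhile, check glucose and temperature more often, and collect samples before the deaths usually begin.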